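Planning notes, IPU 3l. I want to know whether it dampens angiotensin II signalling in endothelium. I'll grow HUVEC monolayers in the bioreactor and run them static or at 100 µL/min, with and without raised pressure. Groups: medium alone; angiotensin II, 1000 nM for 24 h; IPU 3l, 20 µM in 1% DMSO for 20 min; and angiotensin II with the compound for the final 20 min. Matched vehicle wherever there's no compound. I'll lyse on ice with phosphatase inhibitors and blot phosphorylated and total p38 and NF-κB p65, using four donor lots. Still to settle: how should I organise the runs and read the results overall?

Phosphoprotein blotting was developed largely on dish cultures and relies on viable cells that can be dosed and lysed promptly. HUVEC monolayers suit it, provided the bioreactor allows similar access. At 100 µL/min, each millilitre of upstream volume delays delivery by ten minutes, so exposure should be timed from arrival at the cells, with lysis immediately after flow and pressure stop.

Toxicity could mimic inhibition, but it would have to disable a substantial share of cells within 20 minutes. That is unlikely with 1% DMSO, which is also matched across groups. Compound injury should show in the compound-only group and monolayer appearance, and acute stress tends to raise p38 phosphorylation rather than lower it.

The plan is workable. Each donor lot should supply all four treatments under each of the four mechanical conditions, with treatments run and blotted together and the order of conditions rotated. Phosphorylated-to-total ratios should be compared within donor, first establishing that angiotensin II still raises them at 24 hours. A smaller angiotensin-induced increase with IPU 3l than with vehicle then indicates dampening, and comparing that reduction across conditions tests the influence of flow and pressure. Because the compound comes last, the conclusion concerns acute suppression of established p38 or p65 phosphorylation.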